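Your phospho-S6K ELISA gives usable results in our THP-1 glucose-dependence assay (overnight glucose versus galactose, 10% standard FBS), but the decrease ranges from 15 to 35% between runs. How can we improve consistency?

Switch to dialysed FBS in both arms. Standard FBS at 10% adds roughly 0.5 mM glucose, which cells exhaust at different times overnight. Compare both sera side by side to confirm.

Also try 0 to 2 mM glucose without galactose, checking viability. Respiration in galactose may keep AMPK off and mTORC1 on, understating glucose dependence, though this is uncertain in THP-1.

Then tighten these in order:

1. Limit carryover by washing twice in glucose-free RPMI before adding 10 mM glucose or your test medium.
2. Seed log-phase cells at a fixed density, around 400,000 per mL, and keep feeding and incubation times identical.
3. Pellet cold and lyse promptly with fresh phosphatase inhibitors, since S6K dephosphorylates quickly.
4. Normalise to total S6K, with a Torin 1 control (250 nM, one hour) to define the floor.

Include a frozen aliquot of reference lysate on every plate. If that varies too, check ELISA washing and development time.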